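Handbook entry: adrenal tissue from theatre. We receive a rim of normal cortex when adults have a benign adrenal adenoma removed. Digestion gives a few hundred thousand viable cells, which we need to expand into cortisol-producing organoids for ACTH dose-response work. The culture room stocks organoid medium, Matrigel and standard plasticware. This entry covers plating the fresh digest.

1. Seed about 30,000 cells per well in matrix-free medium in low-adhesion 24-well plates. These cells form organoids by gathering together, which gel probably hinders. In Matrigel domes they grow adherently, and most are lost at passaging.
2. Feed every three days, keeping the floating aggregates, because these are the organoids.
3. Suspect the coating if cells spread, since they should float.
4. Run experiments by passage three, because expansion then drops.
5. Try any matrix on spare cells first and compare recovery after passaging, since the evidence is limited.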